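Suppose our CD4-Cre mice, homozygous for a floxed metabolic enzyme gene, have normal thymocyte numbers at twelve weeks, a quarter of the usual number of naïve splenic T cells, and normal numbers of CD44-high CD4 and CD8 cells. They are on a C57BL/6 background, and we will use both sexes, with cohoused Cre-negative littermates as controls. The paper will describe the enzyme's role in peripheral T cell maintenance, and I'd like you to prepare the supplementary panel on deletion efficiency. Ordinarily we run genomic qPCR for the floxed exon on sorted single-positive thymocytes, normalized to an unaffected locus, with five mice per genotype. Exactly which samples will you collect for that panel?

CD4-Cre acts around the double-positive stage, so your usual single-positive thymocytes would show initial deletion in both lineages. Your paper concerns peripheral maintenance, however, and thymocytes represent the periphery only if deleted and undeleted cells persist equally well after export. Losing three quarters of the naïve cells suggests that they may not.

Deletion also creates a lymphopenic environment, in which surviving T cells proliferate and become CD44-high. If the enzyme is needed for survival or division, a few cells that escaped Cre could expand to fill that compartment while the thymus still showed nearly complete deletion. Normal CD44-high numbers could therefore mean either that these cells don't need the enzyme or that they need it so much that mainly escapees remain. Bulk splenic T cells would blur the subsets you need to distinguish.

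Cre itself can burden cells, which bears on attributing the phenotype, but Cre-negative floxed littermates remain the right two-copy reference for this measurement. Antibody staining won't alter copy number, and ordinary sort purity should keep undeleted non-T cells well below the level that would mimic substantial escape. Background and housing are already matched, and sex can be balanced between groups.

I will therefore collect six sorted populations from each of five mice per genotype at twelve weeks. From the thymus, I will take mature CD4 and CD8 single-positive cells. From the spleen, I will take naïve (CD44-low, CD62L-high) CD4 cells, naïve CD8 cells, CD44-high CD4 cells and CD44-high CD8 cells, all gated as live TCRβ-positive singlets. Each will go through your usual qPCR against the matching control population.

If the CD44-high cells retain much more of the exon than the thymocytes do, escapees have been selected, whereas equally thorough deletion would support their persisting without the gene. The splenic samples are necessary because a thymus-only panel carries a real risk of making an enzyme-dependent population look unaffected.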